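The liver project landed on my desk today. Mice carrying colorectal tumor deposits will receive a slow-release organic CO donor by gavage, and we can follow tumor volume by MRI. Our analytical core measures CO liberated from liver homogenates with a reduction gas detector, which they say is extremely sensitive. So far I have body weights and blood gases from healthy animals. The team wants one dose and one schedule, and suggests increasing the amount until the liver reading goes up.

What would that reading contain? The liver makes CO as it breaks down heme, and it retains a pool that is probably bound to hemoproteins. The detector counts this together with whatever the donor adds. Better sensitivity cannot remove real differences between mice, so an active dose may look like no dose at all. Escalating until the number moves could take us well past what we need. The decision has to come from the tumors.

1. I will use the healthy animals to exclude poorly tolerated doses. Carboxyhemoglobin is a safety check, since it predicts benefit badly.
2. I will run a four-week pilot with about six tumor-bearing mice per group. Every dose needs a partner group given the matching CO-depleted product, because the leftover molecule might affect growth itself.
3. I will run weekly and three-times-weekly dosing side by side, keeping the weekly total equal.
4. We will scan weekly. I will fit log(volume) = a + b×day + c×treatment + d×day×treatment using generalized estimating equations, with mouse as the cluster. A negative d means slower growth than on depleted product.
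5. Before the first scan, we will agree on the smallest worthwhile slowing. The lowest tolerated dose that reaches it, with the whole 95% confidence interval for d under zero, goes forward. A wide interval means I need more animals before judging.
6. I will confirm burden in liver sections and stain for a downstream marker such as nuclear SP1. That is supporting evidence only, as it is not validated for choosing doses.

The core can still measure liver CO. Before reading anything into a flat result, I will calculate the mice required per group as 16×(SD/difference)², using our own untreated livers for the SD. I know little about how oral dosing behaves, and it may give a visible rise. I would still need to show that the rise follows tumor response before selecting on it.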